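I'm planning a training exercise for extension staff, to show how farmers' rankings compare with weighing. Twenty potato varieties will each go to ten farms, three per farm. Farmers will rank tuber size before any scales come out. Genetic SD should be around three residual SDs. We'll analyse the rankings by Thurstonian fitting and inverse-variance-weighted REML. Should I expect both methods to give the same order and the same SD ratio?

The scales can't sway the farmers, because ranking comes first. Consider, though, that one of your methods saturates: once something wins every time, being bigger still changes nothing. Near such a limit estimates become very imprecise, and weighting by precision then strips a population of its extremes.

Your largest- and smallest-tubered varieties will count fully in the weighed data but barely at all in the ranking-based variance. Expect similar orders, but probably a smaller ratio from rankings, and perhaps failed fits. Trainees could wrongly decide that farmers overlook differences.

This shortfall is characteristic of thinly replicated rankings at ratios of about two upwards, where you may need over 100 farms per variety. To demonstrate agreement, choose varieties with a ratio nearer one and use about 30 farms each. If you keep the present design, compare only the orders, and plot quasi-variances against means to show trainees why the SD is unreliable.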